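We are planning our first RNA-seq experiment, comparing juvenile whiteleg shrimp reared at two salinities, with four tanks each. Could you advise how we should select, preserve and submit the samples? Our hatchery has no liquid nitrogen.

Use RNAlater, which needs no liquid nitrogen. Take five similarly sized, healthy intermoult shrimp per tank, checking moult stage from the uropod setae. Sample at a consistent time after feeding, alternating between salinities.

Dissect gills, the usual tissue for salinity studies, and immediately submerge pieces under 5 mm thick in ten volumes of RNAlater, one tube per shrimp. Whole shrimp preserve poorly because the cuticle slows penetration. Refrigerate overnight, then store at minus 20 °C, keeping spares.

Ship on ice packs by arrangement with the facility. Have them extract individually and pool equal RNA amounts by tank, since tanks are your replicates. Request eight stranded poly(A) libraries at 25 million read pairs each. Warn them that shrimp 28S rRNA splits on heating, so good RNA can receive misleading integrity scores.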